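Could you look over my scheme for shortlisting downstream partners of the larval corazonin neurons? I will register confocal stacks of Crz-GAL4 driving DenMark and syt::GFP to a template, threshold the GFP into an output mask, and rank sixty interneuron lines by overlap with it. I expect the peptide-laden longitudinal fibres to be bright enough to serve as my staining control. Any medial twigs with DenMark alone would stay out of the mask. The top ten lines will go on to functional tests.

Change the mask before you rank anything, because a partner that touches only the excluded twigs will score zero. In larval CCAP neurons, midline arbors with strong DenMark and hardly any syt::GFP make output synapses containing small clear vesicles, possibly because the reporter goes mostly to dense-core vesicles and so overlooks them. Their peptide-rich fibres are bright all the same, so your control would pass even if outputs were being missed. Corazonin cells need not share this problem, but you should check.

1. Cross Crz-GAL4 to syt::GFP and, separately, to nsyb::GFP. Stain both sets for GFP and corazonin under the same conditions.

2. Within each animal, compare the medial twigs with a peptide-rich fibre. Flag stretches without corazonin that nsyb::GFP reveals and syt::GFP does not. Give little weight to signal on primary neurites, which may just be vesicles on their way elsewhere.

3. Build three masks: the syt::GFP-positive fibres, the flagged candidate outputs, and the remaining arbor. Name the third "output undetected". Even nsyb::GFP is weak and patchy on the CCAP midline arbors, so a second blank cannot exclude a branch.

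4. Score all sixty lines against each mask separately. Overlap shows only that two cells come close.

5. Where a partner depends on the twigs, examine them by immunogold electron microscopy. Accept clustered clear vesicles or a dense bar opposite a postsynaptic thickening, even with no T-bar. Peptide labelling will identify few profiles there, so use it to show that outputs exist and do not turn the counts into ranking weights. If electron microscopy is out of reach, begin with an active-zone reporter validated in corazonin cells.

Draw your ten lines from all three rankings, and keep the best twig-only partners in the functional tests.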